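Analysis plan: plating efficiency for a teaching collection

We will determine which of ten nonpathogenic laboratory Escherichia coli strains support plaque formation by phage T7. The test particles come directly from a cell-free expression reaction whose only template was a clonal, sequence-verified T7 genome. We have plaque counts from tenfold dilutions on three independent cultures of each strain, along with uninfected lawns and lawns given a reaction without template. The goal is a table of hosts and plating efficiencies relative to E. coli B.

A hasty table would count every cleared patch as a host, although concentrated phage can kill a lawn without multiplying. We will require individual plaques at higher dilutions.

Assigning those plaques to T7 is straightforward here. Attribution becomes doubtful when a stock is picked from an environmental sample or grown on a host that may release prophages. Such a stock can hold two phages even after repeated plaque purification, and it then shows their combined host range. Our particles were made from one verified genome and never propagated on cells, so neither source applies. We will analyze the counts as usual, without further sequencing or electron microscopy.

1. Check the controls. Uninfected lawns and those given the template-free reaction must be even and free of plaques. Repeat any set that fails.

2. Select plates with well-separated plaques, preferably about 30 to 300. Confirm that counts fall roughly tenfold with each dilution.

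3. Calculate the titer in plaque-forming units per milliliter as plaque count / (milliliters plated × dilution), expressing the dilution as a fraction of the original stock.

4. Calculate efficiency of plating as the titer on the test strain divided by the titer on E. coli B in the same run.

5. Report the three efficiencies for each strain and their geometric mean, flagging any based on few plaques.

6. Where no plaques appear, report a value below the detection limit, calculated by assuming one plaque on the least diluted readable plate. List clearing without individual plaques separately, as inhibition with no demonstrated replication.

Strains that reproducibly give individual plaques will be reported as hosts of T7 under the medium and temperature used.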